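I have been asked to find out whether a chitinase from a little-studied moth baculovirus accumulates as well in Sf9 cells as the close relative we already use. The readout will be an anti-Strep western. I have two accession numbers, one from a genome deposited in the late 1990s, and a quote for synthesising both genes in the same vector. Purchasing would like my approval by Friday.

Before signing, I want a second source for each protein. I remember that rhesus lymphocryptovirus gH looks intact in RefSeq, yet a likely assembly error near residue 614 costs it a cysteine and most of its expression. Neither close similarity nor a shared vector would protect me from that.

I will find separately sequenced genomes, or sequence the genes from source DNA, and compare the translations with homologues position by position. Where they conflict, I will follow reads and conservation, and express both versions. One bad gene does not condemn my records, but checking is cheap.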